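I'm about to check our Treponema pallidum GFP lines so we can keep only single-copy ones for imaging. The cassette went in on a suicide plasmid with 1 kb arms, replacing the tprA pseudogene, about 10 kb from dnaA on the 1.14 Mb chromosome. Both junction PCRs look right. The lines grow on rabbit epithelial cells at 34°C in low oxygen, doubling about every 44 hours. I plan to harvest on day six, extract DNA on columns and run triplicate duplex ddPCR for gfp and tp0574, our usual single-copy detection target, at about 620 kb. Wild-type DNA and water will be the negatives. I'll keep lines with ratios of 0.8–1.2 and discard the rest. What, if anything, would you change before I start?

A single insertion gives a ratio of one only if both loci are equally abundant and their copies are counted independently. Your cassette lies beside the presumed origin, while tp0574 lies almost opposite. Growing the cells supplies DNA, but it also means that some chromosomes have copied gfp and have not yet copied the reference.

Would that matter with a 44-hour doubling time? If replication takes three hours, the expected ratio is only about 1.05. If it takes twelve, the ratio passes 1.2, and if it occupies half the cycle, it reaches about 1.4. Slow growth does not tell you whether the forks move slowly or the cells wait between rounds, and day six is unlikely to guarantee finished chromosomes. Your narrow window could therefore reject good lines. Wild-type DNA cannot reveal this bias because it has no gfp.

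Next, the columns shear DNA as well as purifying it, but they commonly leave pieces tens of kilobases long. Tandem cassettes could stay together, enter one droplet and count as one. Such an array could also give both correct junction products, so those PCRs do not settle the matter.

The rabbit cells contribute DNA, but it contains neither target and should not shift the ratio at ordinary loading. Leftover suicide plasmid could add gfp, although it cannot replicate and should have been diluted during selection and passage. Dead treponemes contribute both loci. None of these warrants redesigning the experiment, and triplicates should handle ordinary counting noise, though they cannot remove a consistent bias.

I would replace tp0574 with a reference in dnaA, which is outside your homology arms but replicates at almost the same time as the cassette. As one precaution, digest the DNA with an enzyme that cuts within the plasmid insert but outside both amplicons. Then keep your harvest day, negatives and 0.8–1.2 window. I am confident that this makes the cutoff more trustworthy, though I cannot say how large the bias with tp0574 would actually have been.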